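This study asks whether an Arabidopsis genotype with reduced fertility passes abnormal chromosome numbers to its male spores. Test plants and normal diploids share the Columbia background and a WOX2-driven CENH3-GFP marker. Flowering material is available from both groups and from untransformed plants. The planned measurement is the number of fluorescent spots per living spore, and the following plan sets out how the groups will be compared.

**Sampling window.** The primary analysis will use late uninucleate microspores, recognized by their enlarged size, vacuole and single decondensed nucleus. Thin-walled younger cells are tempting, but the marker is not yet visible in them. Their green dot is autofluorescence, present without any transgene from meiosis until the mid-uninucleate stage. Cells in or beyond pollen mitosis will also be omitted, since doublets and changing chromatin make counts unreliable.

**Validation.** This window has not worked equally well in every laboratory. Before scoring, image successive buds from marked diploids and untransformed plants without changing settings. Proceed where the former show clear nuclear spots and the latter have lost their dot.

**Measurement.** Each group will contribute three replicates of at least 100 complete nuclear z-stacks. Unusually large spots will be recorded as possibly merged centromeres.

**Inference.** We will compare whole distributions. Controls should mostly show five spots and sometimes four. Additional spots indicate gain, and about ten suggests an unreduced spore. An excess of low counts will prompt meiosis II spreads and a search for tetrad micronuclei.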